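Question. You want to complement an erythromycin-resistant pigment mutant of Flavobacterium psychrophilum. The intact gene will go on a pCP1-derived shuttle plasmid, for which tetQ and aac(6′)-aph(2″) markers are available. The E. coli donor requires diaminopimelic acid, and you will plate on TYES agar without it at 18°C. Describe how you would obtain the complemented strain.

Model answer. Donor overgrowth is the obvious concern, but the donor cannot multiply without its supplement.

The weaker link is that growth will be taken as proof of acquiring DNA. That inference fails whenever cells lacking the DNA also form colonies, since the plate displays both kinds together.

In this experiment such colonies would be the original mutant. Their unrestored colour would suggest, wrongly, that the gene does not complement.

The marker therefore matters. On tetracycline TYES, this species can produce hundreds of false positives by days 6–7, even when the donor has no plasmid. The cause is unknown, and removing the donor does not help. Put aac(6′)-aph(2″) in place of the tetQ coding sequence, under the same expression signals, and use 10 µg/mL gentamicin. Expect genuine colonies in about 3–4 days, and none from a plasmid-free mating run alongside. Pick while that control is empty, restreak beside the parent, and confirm the plasmid by extraction before judging pigment.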